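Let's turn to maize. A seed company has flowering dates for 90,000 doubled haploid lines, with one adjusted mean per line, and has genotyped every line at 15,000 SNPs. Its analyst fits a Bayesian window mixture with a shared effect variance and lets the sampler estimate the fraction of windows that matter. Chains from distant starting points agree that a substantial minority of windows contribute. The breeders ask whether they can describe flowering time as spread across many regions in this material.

Before you answer, ask yourselves whether the model could have manufactured all those regions. When does that happen? It can happen when you have hundreds of thousands of markers and only a few thousand phenotypes. Each window offers so many predictors that it can probably earn its place just by chasing noise, and the estimated fraction climbs towards one. In that setting you would learn the fraction from a sparse, evenly spaced marker set, using a shared variance, and lock it before bringing the other markers back.

Now look at our counts. We have ninety thousand lines and fifteen thousand markers, which is six observations per predictor. The imbalance behind that failure isn't here, and throwing markers away would only cost us information. The analyst has also used a shared variance, so windows cannot hide behind tiny variances of their own.

So we read the output in the ordinary way. Give the breeders the posterior mean and its interval, and tell them that, under this model, many regions do contribute.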